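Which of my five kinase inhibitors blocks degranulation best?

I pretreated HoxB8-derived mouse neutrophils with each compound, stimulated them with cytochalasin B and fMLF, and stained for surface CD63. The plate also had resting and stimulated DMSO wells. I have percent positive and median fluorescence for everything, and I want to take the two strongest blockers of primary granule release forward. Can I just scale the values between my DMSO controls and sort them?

Best answer: That sort could make you discard your best compound. CD63 also reaches the surface on other vesicles, so about half the stimulated signal can persist when myeloperoxidase (MPO) release has stopped. The gap depends on the pathway you hit. Kinase disruption can also lower resting CD63, which your DMSO baseline would score as inhibition.

Repeat the plate with resting and stimulated wells for every compound and DMSO, matching cell numbers and timing. Chill, spin and assay the supernatants by MPO ELISA, starting near a 1:40 dilution. Stain the unpermeabilized pellets for viability, a neutrophil marker and CD63. Drop toxic compounds, since dead cells leak MPO.

For each readout, subtract each condition's resting value from its stimulated value. Percent inhibition is 100 × (1 − compound's rise / DMSO's rise). Pick your two on MPO inhibition averaged over at least three independent experiments, and show CD63 beside it.

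Evidence for the mismatch is limited, so don't use "half" as a correction. Your paired readouts will show whether CD63 tracks release for these compounds.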